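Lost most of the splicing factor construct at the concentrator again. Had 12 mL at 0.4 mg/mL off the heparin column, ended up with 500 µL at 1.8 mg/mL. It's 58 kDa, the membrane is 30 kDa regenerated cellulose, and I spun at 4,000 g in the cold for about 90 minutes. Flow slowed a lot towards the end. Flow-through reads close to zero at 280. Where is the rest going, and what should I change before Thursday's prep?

The missing 3.9 mg is most likely on the membrane as a gel or precipitate. Protein piles up there during a long spin, and splicing factors often phase separate when concentrated, which would explain the slowing flow. Simple adsorption rarely takes milligrams, and your flow-through argues against a leak.

If you still have the device, rinse the membrane with 200 µL of buffer containing 1 M NaCl, then with 500 mM arginine at pH 7.5, then with hot SDS sample buffer, and run all three on a gel. Some condensates resist salt but dissolve in arginine, especially while fresh, so do this today. Protein in either of the first two rinses suggests reversible condensation and may be usable. Protein released only by SDS suggests aggregation.

For Thursday, I would:

- Concentrate on a column instead. Dilute the pool just enough to rebind, load a 1 mL heparin column, and step elute with 0.8 to 1 M NaCl into 0.5 mL fractions. The peak should reach roughly 2 mg/mL.
- Keep the salt at 500 mM or above afterwards, with 5 to 10% glycerol and 1 mM TCEP. If the salt rinse recovered little or nothing, try 250 to 500 mM arginine too.
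- If you must spin, test 1 mL first, using 2,000 g in five-minute bursts and mixing gently between them. Stop when the A280 no longer rises as the volume falls.

Check today's sample after a hard spin, too, since droplets inflate A280. If it won't stay soluble, store it at about 1 mg/mL.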